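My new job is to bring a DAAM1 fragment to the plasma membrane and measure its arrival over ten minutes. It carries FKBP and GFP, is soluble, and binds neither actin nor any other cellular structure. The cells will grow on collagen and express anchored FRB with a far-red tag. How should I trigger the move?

Bleed-through from the anchor is the obvious worry, but green and far-red separate cleanly. What gives me pause is relying on a tag to deliver its cargo. A protein detained elsewhere can be plentiful and correctly labelled, yet never turn up, making a sound construct look broken.

Full-length DAAM1 behaves that way, probably because actin hangs on to it. It takes a pulse of latrunculin A alongside rapamycin to free and capture it, then a washout to let actin recover.

That problem requires an attachment, however, and my fragment has none. Diffusion will bring it to the anchor, and dissolving actin would have nothing to release. I'll use ordinary recruitment: take baseline images, add 1 µM rapamycin and image every 20 seconds. I'll divide mean intensity in the outer 1 µm of each cell by that in the cytoplasm, expecting a rise within minutes.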